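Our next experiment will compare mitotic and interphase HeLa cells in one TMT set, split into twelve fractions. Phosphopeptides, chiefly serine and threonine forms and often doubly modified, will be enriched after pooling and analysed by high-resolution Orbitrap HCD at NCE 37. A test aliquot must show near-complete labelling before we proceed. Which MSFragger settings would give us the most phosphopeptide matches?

Incomplete labelling is the familiar way to lose TMT identifications, but your test aliquot guards against that. What matters more is that you will be identifying molecules after a step harsh enough to alter them. Hypotheses about the unaltered form then earn little support from the data. Each still gets a chance to fit noise, so including them probably makes a fixed error rate harder to meet, though this hasn't been demonstrated.

NCE 37 strips off most of your phosphates. It is tempting to keep variable phosphorylation for the doubly modified peptides, but every arrangement of intact phosphates becomes another candidate, and the total count falls. Once the phosphates have gone, their combined mass and the backbone fragments can identify the sequence.

Use a fully labile search, even for those peptides. With TMT, expect only a few percent more matches than hybrid searching gives, but about 30% more than with variable phosphate alone. The gain in distinct peptides over that conventional search will be nearer a tenth.

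Keep your TMT settings and delete variable phosphate. In labile mode, allow offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, with delta mass localization, a −18.01056 fragment remainder and neutral loss removal. Report the shifts as variable modifications and run Percolator at 1% FDR. Because the search cannot place multiple sites, finish with PTMProphet in lability mode, without its phosphoric acid neutral loss.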